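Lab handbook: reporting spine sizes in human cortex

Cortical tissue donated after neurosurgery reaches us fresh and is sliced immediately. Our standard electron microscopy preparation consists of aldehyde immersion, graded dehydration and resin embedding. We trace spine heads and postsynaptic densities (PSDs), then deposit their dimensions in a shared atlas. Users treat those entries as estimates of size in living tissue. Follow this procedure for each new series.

1. Reserve part of each specimen for high-pressure freezing and freeze-substitution. Our standard processing may remove nearly half of a head's volume without changing its PSD, so each structure needs its own reference. Measuring shrinkage of the whole block cannot supply that.

2. Freeze within minutes of dissection, and match layer, resin and section orientation between portions. Otherwise, other differences could be mistaken for processing effects.

3. Sample about 300 random profiles from each preparation. Require a PSD, an adjoining vesicle-filled bouton and no mitochondria, which helps exclude dendritic shafts. Record head cross-sectional area and PSD length along its curve.

4. Find the number k that, multiplied into the fixed head areas, minimizes χ² between the two distributions. Calculate S = √k, which is the linear factor if shrinkage is equal in all directions.

5. Compare PSD lengths independently. Large heads tend to carry large PSDs, but the two need not shrink together.

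6. Multiply head lengths and diameters by S, head areas by S² and head volumes by S³. Pending calibration, use 1.22, 1.49 and 1.81, with PSDs at ×1, and mark the entries provisional. Giving an unshrunken PSD the head factor inflates its area by about half.

7. Exclude necks from this scaling, because they may already be thicker in fixed tissue than in frozen tissue.

8. Overlay the corrected and frozen distributions, and compare factors between donors. A mismatch in part of the size range means that one multiplier is inadequate.

9. Prefer our own factors, and recalibrate when the protocol changes. The defaults rest on limited evidence from young mouse slices, and results elsewhere are mixed, so human tissue needs checking.

10. Deposit both raw and corrected values so that users can test their conclusions with each. Note that slicing can cause swelling, which makes even the frozen reference approximate.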